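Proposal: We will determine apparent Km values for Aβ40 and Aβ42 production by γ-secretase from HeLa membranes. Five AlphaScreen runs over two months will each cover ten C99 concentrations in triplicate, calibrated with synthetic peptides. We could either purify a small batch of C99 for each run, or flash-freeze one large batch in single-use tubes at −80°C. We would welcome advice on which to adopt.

Review: The second option assumes that a preparation stays the same for as long as it is kept. Unless its components have really been stabilised, they can break down or reassemble, and the freezer is no guarantee. Intestinal lining that is scraped and frozen can yield badly degraded protein, probably because scraping mixes it with digestive enzymes.

With C99 the likely change is aggregation, which would let the two beads bind separate molecules in one clump and overstate scarce Aβ. The observations are only qualitative, but frozen substrate gives scattered, lagging or stepped low points, increasingly so after a week, while activity at saturation remains high. You would judge the batch healthy and publish Km values with errors of unknown size and sign.

I recommend the first option. Begin each run directly after eluting, neutralizing and quantifying the C99, and read the samples without delay. Please also add serial dilutions of real reactions from the bottom of the curve, since your synthetic calibrators will behave well regardless. Concentration multiplied by dilution factor should be constant. If no range passes, prepare new C99, because more replicates will not remove a bias.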